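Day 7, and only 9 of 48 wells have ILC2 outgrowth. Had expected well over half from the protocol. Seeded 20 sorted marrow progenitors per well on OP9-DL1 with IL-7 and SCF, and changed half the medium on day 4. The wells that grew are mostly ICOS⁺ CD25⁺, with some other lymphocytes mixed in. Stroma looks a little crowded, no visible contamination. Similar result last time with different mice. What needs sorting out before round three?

I'd sort out the cytokines and timing first. IL-7 and SCF can yield ILC2s from ILC progenitors in five days, but colonies from 20 cells may take longer to see. Use fresh IL-7 at 20 ng/ml and SCF at 50 ng/ml, feed every three to four days and score again at day 14. Adding IL-33 at 10 ng/ml strongly expands ILC2s, though it biases a lineage potential assay.

Crowded stroma is next, since it exhausts the medium. Use low-passage OP9-DL1 at about 70% confluence, irradiated or mitomycin-treated. Sort damage is also possible, so use a 100 µm nozzle and check viability and purity. Some other lymphocytes are expected from uncommitted progenitors. If you want late ILC2-committed precursors, try sorting Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL-18Rα⁺ PD-1⁻ IL-17RB⁺ cells without gating on α4β7, which falls with commitment.

Keep this plate another week, as late colonies would implicate timing. In round three, compare wells with and without IL-33, and include some with 100 cells as a fallback.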